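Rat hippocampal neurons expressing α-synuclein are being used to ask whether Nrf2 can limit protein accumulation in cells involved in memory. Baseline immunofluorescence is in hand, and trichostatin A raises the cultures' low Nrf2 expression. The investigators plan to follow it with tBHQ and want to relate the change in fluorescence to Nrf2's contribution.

Fluorescence arises from accumulated protein, which Nrf2 can lower and oxidative stress may raise. As an unproven model, write:

Change in burden = stress effect − Nrf2 benefit.

Thus tBHQ could activate Nrf2 yet give zero change. Matching activation equalises the second term, leaving stress to distinguish compounds.

Therefore, match 8-hour doses by astrocyte Srxn1 induction, since repressed neurons respond poorly. Select an effective dose causing neither neuronal Jun induction nor death at 24–48 hours, and apply it after de-repression. This favours nanomolar CDDO-TFEA in mouse cortical cultures; repeat the titration for rat hippocampus.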